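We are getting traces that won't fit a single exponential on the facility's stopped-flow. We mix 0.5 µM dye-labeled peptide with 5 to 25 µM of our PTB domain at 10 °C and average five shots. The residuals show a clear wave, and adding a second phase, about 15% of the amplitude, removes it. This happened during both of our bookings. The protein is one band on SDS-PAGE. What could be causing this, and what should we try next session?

The likeliest cause is a second population of peptide, such as dye isomers or a slowly converting proline isomer, which is plausible with PTB ligands. Next come a real conformational step in binding, protein oligomers that SDS-PAGE would miss, and bleaching or mixing artifacts. Your protein excess is sufficient for pseudo-first-order kinetics.

Before the booking, check the peptide by HPLC and mass spectrometry, and repurify it or order a single-isomer label if it's mixed. Gel-filter the protein and use that buffer in both syringes.

Start the session by shooting peptide against buffer. If the signal drifts, narrow the excitation slits and allow longer temperature equilibration. Discard the first few shots and inspect the rest individually. Then collect six concentrations from 5 to 50 µM, recording five to ten half-lives of the slower phase.

If both rates rise linearly with protein, suspect two peptide species binding independently. A slow rate that levels off suggests a conformational step, while a constant one taking tens of seconds or longer suggests proline isomerization, especially if cyclophilin accelerates it. A phase confined to the first few milliseconds is probably mixing and can be trimmed.

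Finish by chasing the complex with excess unlabeled peptide to measure dissociation. If both phases survive these checks, report both and take your Kd from an equilibrium titration.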